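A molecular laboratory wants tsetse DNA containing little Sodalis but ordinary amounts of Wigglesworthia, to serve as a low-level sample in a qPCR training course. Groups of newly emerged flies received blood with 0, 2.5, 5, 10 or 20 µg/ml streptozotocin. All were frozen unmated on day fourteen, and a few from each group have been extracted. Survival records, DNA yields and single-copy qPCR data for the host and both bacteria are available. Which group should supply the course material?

The usual approach is to choose the dose that suppresses Sodalis while sparing Wigglesworthia, and its flaw is that those measurements say nothing about ovarian damage. That matters when founding a line, since 2.5–20 µg/ml stops deposition after one cycle with Wigglesworthia unchanged. These flies, however, are already frozen and are wanted only for DNA. Their fertility has no bearing on the product, so the usual approach is right.

The calculation follows from how the signal arises. Measured copies of a single-copy gene depend on the number of genomes in the tissue and on the share of the extract that reaches the reaction. Host and bacterial targets come from the same extract, so taking their ratio cancels that share.

1. Convert each quantification cycle to copies using that target's standard curve. Check the no-template controls, and dilute a few extracts to test for inhibition.
2. For each fly, calculate S = Sodalis copies / host copies and W = Wigglesworthia copies / host copies.
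3. Divide each group's mean S by the untreated mean to obtain the fraction of Sodalis signal remaining. Do the same for W. Compare flies of the same sex, since symbiont loads can differ between sexes.
4. Retain the groups whose Sodalis signal is low enough for the exercise and whose W lies within the untreated range. If students must quantify Sodalis, its signal must also exceed the assay's quantification limit.
5. Estimate the material available in each retained group as the number of frozen flies multiplied by mean DNA yield. Choose a group that covers the course, favouring the one with the most consistent ratios.
6. Extract and pool that group, measure both ratios again, and freeze labelled aliquots.

Any of the treated groups is acceptable if it meets these criteria, including the one given 20 µg/ml.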